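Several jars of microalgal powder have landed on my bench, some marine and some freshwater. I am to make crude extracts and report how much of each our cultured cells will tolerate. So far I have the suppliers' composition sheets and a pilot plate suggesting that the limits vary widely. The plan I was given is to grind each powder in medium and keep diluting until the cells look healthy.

These powders began as wet cells in a nutrient solution, and whatever clung to them at harvest stayed when the water left. That includes the freshwater ones. Each pilot limit therefore reflects the alga plus its residue, and dilution reduces both together. I could be underestimating usable doses slightly for one jar and a thousandfold for another.

My chance to separate them comes before grinding. I'll stir every powder gently into isotonic medium at 10% w/v, spin just hard enough to pellet it, and keep the liquid. After a second wash, I'll make up the original volume, bead-mill at 4°C and lightly spin off the debris.

Then I'll compare washed and unwashed preparations from 1% down to 0.0001% over our whole exposure time. Half the washed limit, with viability confirmed, should be a sensible working dose.

The evidence that salts are responsible is thin, so I'll put the saved liquids on cells at equivalent doses to see whether the toxicity really comes off. I'll also measure protein and pigment in both fractions, in case I have simply emptied damaged algae.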